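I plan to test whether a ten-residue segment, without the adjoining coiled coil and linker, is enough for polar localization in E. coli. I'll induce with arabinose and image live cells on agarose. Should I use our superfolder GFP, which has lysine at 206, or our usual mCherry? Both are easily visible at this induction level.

Most people would worry about green autofluorescence, but you have ample signal in either colour.

What concerns me is judging a tiny molecule through a large attachment, which brings interactions of its own. In proteomics, mass tags can make phosphorylated peptides slip through a resin that normally holds them, though the phosphates are untouched. Your tag could instead strengthen binding, making the segment look more independent than it is.

Choose the GFP. Despite its monomeric reputation, mCherry seems to self-associate enough to replace a lost coiled coil. Tag-only and point-mutant controls won't expose this, since they show only that the sequence is needed. Alongside your lysine-206 fusion, build two that dimerize, using alanine 206 in one and N149Y in the other. Compare them at similar protein levels, with each free tag. Foci with the monomer mean that no added dimerizer is needed. Foci only with the dimerizing fusions mean that the segment suffices when paired.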